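A microbiologist would naturally assume that the buffer holding pH best is the best choice. But I read that concentrated MES, though steadier than MOPS, can suppress Bacillus's output of surfactants, possibly directly or through a contaminant.

A photochemist would expect concentrated ascorbate, being salty, to help a charged dye gather into active particles. Instead it can dissolve them, probably by ousting their partner ions. Both ingredients are added generously for one task and apparently perform another.

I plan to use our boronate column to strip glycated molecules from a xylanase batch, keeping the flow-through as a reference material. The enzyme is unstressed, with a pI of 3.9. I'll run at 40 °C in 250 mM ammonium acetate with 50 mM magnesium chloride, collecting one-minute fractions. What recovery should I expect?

I too have a generous, inherited dose of something supposedly passive, and at that excess small side effects stop being small. My salts stand where MES and ascorbate do, although neither tells me the direction. For this xylanase they are known to increase nonspecific retention, perhaps by muting charge repulsion. I should expect poor recovery, and would be discarding good enzyme as glycated.

I'll switch to 100 mM ammonium acetate alone, pH 8.6, where over nine-tenths should pass through while most glycated molecules stay behind. I'll confirm on unstressed aliquots that this is as low as repeatability allows, and clear the bound material with 400 mM sorbitol between loads.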